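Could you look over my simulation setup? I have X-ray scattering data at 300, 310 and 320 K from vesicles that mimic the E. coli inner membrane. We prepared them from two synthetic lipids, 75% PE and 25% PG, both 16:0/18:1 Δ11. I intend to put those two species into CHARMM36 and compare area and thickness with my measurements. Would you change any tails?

I would keep them. Excess order can arise when a few dominant chains stand in for a varied natural extract, particularly in the cold. There, preserving the saturated fraction, even through a lipid lacking saturated tails, and substituting Δ9 for Δ11 may help, though findings are mixed and need checking against a full-composition run.

Your vesicles contain just two synthetic species, so your model loses no variety and already has the right saturation. Build the 75:25 bilayer with Δ11, equilibrate replicates at each temperature, and compare the calculated scattering with your data.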